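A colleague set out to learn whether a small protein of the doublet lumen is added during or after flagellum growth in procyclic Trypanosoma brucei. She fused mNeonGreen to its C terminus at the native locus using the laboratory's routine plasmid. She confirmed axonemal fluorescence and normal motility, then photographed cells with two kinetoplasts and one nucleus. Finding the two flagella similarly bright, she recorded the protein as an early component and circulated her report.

Most people would start by checking location and motility, as she did, but neither check validates timing. Most microtubule inner proteins can be deleted individually without slowing swimming, and a C-terminal fusion can reach the axoneme despite having lost its bias towards the old flagellum. The tag may disrupt interactions that delay entry, or the cassette may remove regulation by replacing the 3′ untranslated region (UTR). Both explanations are untested, and the evidence for the effect is qualitative and narrow.

Her conclusion should therefore apply only to the fusion until she has examined an N-terminal mNeonGreen line with the original 3′ UTR. For each construct, she should subtract background, calculate intensity per unit length, and plot the new-to-old ratio against the length of the new, posterior flagellum.

Values around one for both constructs would justify calling the protein early. Low values with the N-terminal tag alone would suggest that her first construct concealed late addition. Since either tag can interfere, an antibody used on wild-type cells should then decide the matter.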